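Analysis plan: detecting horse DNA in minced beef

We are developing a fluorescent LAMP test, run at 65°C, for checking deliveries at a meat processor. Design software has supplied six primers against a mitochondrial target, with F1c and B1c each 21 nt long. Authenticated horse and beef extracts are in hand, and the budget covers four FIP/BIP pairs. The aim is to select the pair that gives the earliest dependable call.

We will shorten F1c and B1c together from their 5′ ends, leaving everything else fixed. Targets, using stem-only nearest-neighbor Tm, will be roughly 17 nt/57°C, 15-16 nt/52°C, 14 nt/47°C and 12 nt/40°C. Such stems often run faster or cleaner, so staying near the software's design could miss the best assay. Because the optimum varies between sets, every pair will run for 90 minutes with replicate positives and no-template controls. We will rank by worst control, then by speed. Detection limit will be measured separately, since trimming's effect on it is unknown.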